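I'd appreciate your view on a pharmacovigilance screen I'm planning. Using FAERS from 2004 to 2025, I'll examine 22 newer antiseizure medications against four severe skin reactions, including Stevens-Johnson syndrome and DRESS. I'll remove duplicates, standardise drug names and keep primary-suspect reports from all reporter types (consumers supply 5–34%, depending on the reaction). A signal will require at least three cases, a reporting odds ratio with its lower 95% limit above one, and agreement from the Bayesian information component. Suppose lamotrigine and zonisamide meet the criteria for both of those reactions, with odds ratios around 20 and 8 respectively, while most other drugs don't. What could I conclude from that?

The main alternative explanation to weigh is stimulated reporting. Both drugs carry serious rash warnings, so they are more readily reported and named as primary suspect. That probably inflates the ratios, but explaining them entirely would require roughly twentyfold and eightfold preferential reporting of these reactions over other events. That is implausible as the whole explanation for drugs already known to cause them.

Co-medication could also contribute, particularly valproate, which raises lamotrigine exposure, but that amplifies a real lamotrigine effect. Consumer misdiagnosis is a smaller concern, since consumers supply at most about a third of reports for any reaction, and excluding them is unlikely to erase signals this large.

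You could conclude that lamotrigine and zonisamide show strong disproportionate reporting of Stevens-Johnson syndrome and DRESS, consistent with their recognised risks and supporting careful titration and early rash counselling. The ratios do not measure incidence or relative risk, so 20 versus 8 doesn't make lamotrigine 2.5 times as dangerous, and the screen alone doesn't establish causation. Drugs without a signal have not been shown to be safe, especially recent or rarely used ones with few reports.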